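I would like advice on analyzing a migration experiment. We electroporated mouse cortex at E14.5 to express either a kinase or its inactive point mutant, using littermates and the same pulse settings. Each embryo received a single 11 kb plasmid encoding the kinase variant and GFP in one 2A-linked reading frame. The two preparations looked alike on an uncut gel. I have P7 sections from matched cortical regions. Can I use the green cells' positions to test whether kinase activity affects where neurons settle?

The usual first move is to measure each green soma's distance from the pia and compare the groups, and that is right here.

It would be risky if GFP came from a separate, smaller plasmid. Small, supercoiled DNA appears to travel farther from the ventricle, labeling earlier-born, deeper neurons that a large construct misses. Some green cells would then lack the kinase. Your GFP and kinase share one molecule, so they cannot separate during delivery. The two variants also have the same length and similar supercoiling, giving no reason for them to reach different cohorts.

Go ahead with the sections you have. Code the slides so the scorer is blind to condition, trace the pia, and record the depth of every green neuron in a consistent region. Express depth as a fraction of cortical thickness, and count any cells remaining in the white matter. Summarize each brain and use animals as replicates. Compare within litters where possible, since embryo age and effective field strength vary between surgeries. You do not need to redesign the constructs.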